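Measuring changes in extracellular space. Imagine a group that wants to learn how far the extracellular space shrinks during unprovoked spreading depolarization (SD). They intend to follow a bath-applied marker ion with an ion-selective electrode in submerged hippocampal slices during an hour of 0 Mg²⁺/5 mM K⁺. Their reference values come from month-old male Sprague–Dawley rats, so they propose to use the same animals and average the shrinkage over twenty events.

Whether such a recording contains any SD depends largely on species and chamber. About 80% of mouse slices develop it within an hour when solution flows above and below them, and about 20% when it flows only above. Rat slices under dual flow yield little or no SD, though some three quarters show seizure-like events. The group should therefore expect to need mice and a dual-flow chamber.

These rates describe 350 μm horizontal slices at 32°C, from C57BL/6 mice of about three to five weeks and male Sprague–Dawley rats of about three to six. Whether they carry over to warmer baths or longer exposures is an open question.

A laboratory invested in rats should test its own tissue before paying to change:

1. Cut about six such slices from rats and six from age-matched mice, using several animals.
2. Alternate the species in a dual-flow chamber, supplying 0 Mg²⁺/5 mM K⁺ at 32°C and 5–7 mL/min.
3. Follow the DC potential in CA3 for sixty minutes. A negative shift of a few millivolts that recovers slowly is SD, whereas trains of bursts with little shift are seizure-like events.

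An absence of SD in both species calls for checking perfusion, slice health and DC recording. If the rats produce SD, the group can keep them and budget from the observed rate. If only mice do and rats are indispensable, the first options to try are a true interface chamber, where spontaneous SD may still be uncommon, or focal potassium, provided a triggered event is acceptable. Measuring shrinkage during seizure-like events is worth trying only if that would answer the question.

What makes the preparations behave so differently? The cause has not been identified. One conjecture is that a mouse slice holds more of the circuit at equal thickness and that dual flow improves its oxygen supply. Another is that the larger rat slice gets too little oxygen.

This group needs unprovoked SD in submerged tissue. Unless its rats pass the check, it should collect new reference values in mice and allow about twenty-five dual-flow slices for twenty events.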